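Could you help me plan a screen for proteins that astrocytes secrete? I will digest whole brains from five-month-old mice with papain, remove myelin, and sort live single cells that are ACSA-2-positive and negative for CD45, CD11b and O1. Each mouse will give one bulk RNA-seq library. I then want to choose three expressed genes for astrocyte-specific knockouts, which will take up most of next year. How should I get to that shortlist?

Build the shortlist from ACSA-2-high cells only. Including intermediate events raises neuronal and endothelial markers despite your exclusions, so you could knock out a gene whose RNA came from elsewhere. Poor neuron survival is no safeguard, because everything collected gets sequenced.

Draw separate high and intermediate gates, and collect the high one in every mouse. Evidence on the size of the benefit is limited, so compare Aldh1l1 with Tubb3, Snap25, Pecam1 and Tie1 in your libraries. Expect traces of both unwanted signals. Once both are low, rank your candidates, and confirm any neuronal or vascular gene independently before breeding.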